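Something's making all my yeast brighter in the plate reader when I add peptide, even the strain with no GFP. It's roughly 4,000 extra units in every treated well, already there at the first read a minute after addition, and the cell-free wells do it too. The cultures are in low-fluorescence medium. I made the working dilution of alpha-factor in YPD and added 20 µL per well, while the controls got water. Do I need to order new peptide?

No, your peptide is probably fine. The extra signal is almost certainly the YPD you diluted it in, which contains flavins and other components that fluoresce strongly at GFP wavelengths. An immediate, constant increase that also appears without cells means you added something fluorescent, and your water controls didn't get it.

Here is what I'd do for the next run.

1. Confirm it in cell-free wells of your assay medium by adding 20 µL of water, YPD alone, peptide in YPD, or the same amount of peptide in water. Both YPD additions should give roughly 4,000 extra units, while peptide in water should stay near the blank. In the unlikely event that it is bright too, test the stock solvent alone before replacing anything.
2. Make a fresh working dilution from your stock in low-fluorescence medium. Alpha-factor sticks to plastic at low concentrations, which YPD helps prevent, so use low-binding tubes and consider adding about 0.1 mg/mL BSA, checking its background first.
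3. Give the controls the same volume of exactly the same diluent, including any DMSO from the stock. For a dose series, keep that volume constant across all doses.
4. Keep the cell-free blanks and the no-GFP strain, both with and without peptide. Subtract the matching blank from fluorescence and OD before dividing one by the other, then subtract the no-GFP value to remove cellular autofluorescence.

Your existing data are probably usable, provided the detector wasn't saturated. Subtract the treated cell-free wells from the treated cultures, and the water blanks from the controls, at each time point. The treated cells also received extra nutrients, so compare the growth curves and repeat anything you need to be quantitative.

With a pheromone-induced transcriptional reporter, real GFP signal should start to emerge after roughly 30 to 60 minutes and build over the next couple of hours. Shmoos at about two hours will confirm that the peptide is active.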